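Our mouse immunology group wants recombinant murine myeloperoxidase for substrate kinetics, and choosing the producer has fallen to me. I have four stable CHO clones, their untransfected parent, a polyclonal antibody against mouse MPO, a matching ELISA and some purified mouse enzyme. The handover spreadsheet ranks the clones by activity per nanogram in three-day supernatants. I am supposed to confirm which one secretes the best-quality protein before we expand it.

That spreadsheet may mostly rank how well the enzyme survived. Hydrogen peroxide from cells and light-exposed medium kills MPO activity for good, yet the dead protein still registers by ELISA. Losses vary between lines, so I could discard a good clone. The essential change is to have catalase in the flasks while secretion happens. Rescue has been seen in only a few lines, so I need to verify it for these mouse MPO clones.

1. I'll grow each clone in complete medium, protected from light, with a catalase series around 0.5 µM. That dose is tolerated but not optimized. I'll choose one concentration beyond which no clone's specific activity improves. Controls will be each clone without catalase and the parent with it.

2. Every 24 hours I'll harvest and refeed with fresh catalase-containing medium, analyzing the two days separately.

3. I'll supplement each harvest with 50 nM catalase and 1 mM PMSF, pellet the debris, and freeze the supernatant at −80°C.

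4. For dilute samples, I'll mix 7 mL with an equal volume of pH 7.3 buffer containing catalase, bind to 50 µL of SP-Sepharose, wash with 200 mM NaCl, elute with 1 M NaCl, and dialyze.

5. TMB cannot go straight into medium, because serum interferes and catalase destroys the peroxide substrate. I'll capture the enzyme on high-binding plates coated with our antibody at 2 µg/mL, wash, and develop for 30–45 minutes.

6. The ELISA gets its own wells, as the activity reaction can damage antigen.

7. Purified mouse MPO will supply both curves, initially about 4–250 ng/mL for activity and 0.5–30 ng/mL for ELISA. Percent relative specific activity is 100 × active MPO / total MPO.

I'll check that protected material comes close to the standard. Gaps that catalase closes reflect peroxide exposure, and only those remaining at saturation count as evidence about protein quality.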